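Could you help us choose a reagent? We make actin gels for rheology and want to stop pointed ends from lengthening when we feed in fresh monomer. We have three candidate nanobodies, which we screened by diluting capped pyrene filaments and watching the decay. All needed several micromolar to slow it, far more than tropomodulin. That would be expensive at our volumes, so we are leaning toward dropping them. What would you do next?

Keep all three until you have tested them against growth. Your screen ranked protection from subunit loss, and blocking addition can take less than a hundredth as much protein. That would change both your costs and possibly your winner. The evidence comes from one family of cappers in vitro, so your nanobodies need their own test.

First, prepare threefold dilutions of each nanobody and tropomodulin, from micromolar down to about 1 nM. The bottom of this range matters most, since your screening doses might all saturate.

Second, incubate them with seeds (0.8 µM F-actin, 8 nM capping protein) and add 2 µM actin monomer (8% pyrene) in polymerization buffer.

Third, normalize the starting slopes to seeds without inhibitor and fit r = 1 − A·c/(K + c) over concentration c. Choose a reagent with a low midpoint K and a maximal inhibition A near one.

Finally, check your choice for nucleation, monomer binding and effects on barbed ends. Keep the original curves, which still tell you the dose needed to protect gels during washing.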